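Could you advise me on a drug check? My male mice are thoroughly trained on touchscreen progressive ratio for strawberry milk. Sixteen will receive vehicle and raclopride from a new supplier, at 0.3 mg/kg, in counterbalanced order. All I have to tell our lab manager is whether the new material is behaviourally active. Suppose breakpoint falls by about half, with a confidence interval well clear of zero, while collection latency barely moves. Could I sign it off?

Task performance and general activity are separate readouts, and a drug can alter one without detectably altering the other. That causes trouble when someone takes a steady breakpoint to mean that nothing happened. Trained male mice given sulpiride at 100 mg/kg, 20 minutes before this task, are less active even though breakpoint and latencies show no clear shift.

In the outcome you describe, however, breakpoint falls. That already shows an active drug, which is all your manager is asking. No activity result could overturn it, and it holds whether the mice stop earlier through reduced motivation or through slowing.

I would run your check as planned.

1. Keep the injection volume, delay and feeding routine the same on both test days.
2. Take each mouse's last completed response requirement as its breakpoint.
3. Subtract its vehicle value from its raclopride value, and calculate the mean difference with a confidence interval.

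If that interval lies clearly below zero, write that the material reduced breakpoint at your dose and delay, and sign it off as active.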